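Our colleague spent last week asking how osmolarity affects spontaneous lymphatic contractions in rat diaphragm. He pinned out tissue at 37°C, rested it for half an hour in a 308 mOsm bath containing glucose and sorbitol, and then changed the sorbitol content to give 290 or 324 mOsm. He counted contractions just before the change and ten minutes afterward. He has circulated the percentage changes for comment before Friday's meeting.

Varying a sugar alcohol and dividing by baseline is customary, but it assumes the sugar alcohol is inert. In this tissue, expect 16.5 mM sorbitol in place of glucose to cost about a fifth of the frequency, and 33 mM about half. His control is depressed, and both responses are probably exaggerated.

He should repeat the work with 119 mM NaCl, 5 mM KCl, 25 mM HEPES, 2 mM CaCl₂, 2 mM MgCl₂ and 16.5 mM glucose at pH 7.4. Adding 1, 16.5 or 33 mM mannitol gives approximately 290, 308 or 324 mOsm.

Beforehand, he should rule out suppression by his glucose levels through comparison with about 5 mM, then verify that the mannitol control matches an equally osmolar glucose-only bath.

The half-hour rest must move into non-suppressive glucose-only solution, because results become unreliable after about 20 minutes in mannitol. That leaves 5 minutes for baseline and 15 for one test, with time-matched controls. He should count throughout, since at 290 mOsm the tenth minute falls between an early rise and a late decline.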